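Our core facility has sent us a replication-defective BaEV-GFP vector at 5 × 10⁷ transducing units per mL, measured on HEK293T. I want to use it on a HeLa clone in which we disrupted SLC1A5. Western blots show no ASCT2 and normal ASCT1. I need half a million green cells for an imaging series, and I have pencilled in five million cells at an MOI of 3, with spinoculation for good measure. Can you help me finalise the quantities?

A titre describes a vector on particular cells, and mostly reflects their best receptor. Yours describes ASCT2. Human ASCT1 can drive strong fusion but admits BaEV vectors so poorly that your stock may behave like 5 × 10⁴ units per mL or less. Spinning recovers only a small part of that loss.

For imaging, I would ask the core for VSV-G-pseudotyped GFP. If you must use this stock, measure before scaling up, since the size of the gap is known from only a few HEK293T clones.

Run three doses on your clone, parental HeLa and, if available, an ASCT1/ASCT2 double knockout. Spin all of them alike, because spinning also raises background. Count about 100 positives per test sample and subtract background to get the fraction f. Calculate r = −ln(1 − f)/MOI, then interpolate between doses with f = 1 − exp(−r × MOI).

You must sort 500,000/(f × recovery) cells. Even 0.5% positives with 50% recovery would require 200 million. If that is impractical, expand a small sorted population and recheck its transporters.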